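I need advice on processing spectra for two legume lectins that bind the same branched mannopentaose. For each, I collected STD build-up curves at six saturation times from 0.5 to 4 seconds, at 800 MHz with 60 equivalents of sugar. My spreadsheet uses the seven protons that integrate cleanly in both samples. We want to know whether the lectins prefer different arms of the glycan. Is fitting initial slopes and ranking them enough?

Your choice of seven protons matters more than the fit. Signals that integrate badly may belong to the main binding residue, because exchange on and off the lectin can broaden them beyond detection. Initial slopes reduce longitudinal relaxation bias, but they cannot restore those signals.

1. Acquire free mannopentaose with buffer, temperature and field unchanged. Set aside already broad resonances as undetermined.
2. Lay each lectin's off-resonance spectrum over it, including a version without a relaxation filter. Examine widths and heights for all assignments, especially those you excluded.
3. Where no marked selective broadening appears, fit (I_off − I_on)/I_off against saturation time and express initial slopes relative to the largest.
4. Where a lectin severely broadens particular protons, abandon its numerical ranking. Annotate those protons as probable participants whose STD cannot be measured, then annotate the clear STD responses separately.

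One broadened arm and one STD-positive arm suggest that both participate. An arm has no detected contact only if it stays sharp and lacks STD. Compare percentages only if both lectins pass, and test suspected broadening by seeing whether extra sugar reduces it.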